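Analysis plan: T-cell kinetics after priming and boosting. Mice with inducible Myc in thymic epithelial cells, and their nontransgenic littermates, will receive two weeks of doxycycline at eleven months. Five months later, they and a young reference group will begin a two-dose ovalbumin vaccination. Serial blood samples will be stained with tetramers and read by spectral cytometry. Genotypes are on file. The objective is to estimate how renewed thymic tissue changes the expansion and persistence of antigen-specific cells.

Source of variation. The transgenic curves will come from a mixture of animals, because induction restores the thymus in only around one mouse in three. Reporter positivity does not distinguish them. A genotype term would capture about a third of the regrowth effect, and additional bleeds cannot undo that dilution.

Enrollment. We will induce 38 transgenics, giving about 90% assurance of ten responders at a planning rate of 0.35. That rate is weakly established and will be updated from our pilot.

Classification. Separate unvaccinated young, aged and induced mice will undergo thymic ultrasound followed by cell counting. We will regress cellularity on volume, take the volume corresponding to 1.5 times mean aged-control cellularity as the cutoff, and verify it in further animals. All study mice will be scanned just before priming, and their labels locked.

Model. The mixed model will include group, time, their interaction and a random mouse effect. Groups will be enlarged transgenic, unenlarged transgenic, aged littermate and young. Primary contrasts will set enlarged mice against each other aged group. Since regrowth is not randomized, we will also present baseline health, the proportion responding and the overall genotype contrast.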